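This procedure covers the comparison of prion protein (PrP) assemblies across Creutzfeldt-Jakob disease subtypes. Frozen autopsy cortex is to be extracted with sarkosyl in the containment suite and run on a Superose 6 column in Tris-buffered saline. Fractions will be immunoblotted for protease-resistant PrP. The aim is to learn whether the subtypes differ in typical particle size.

A calibration curve could make large assemblies look small. Some detergent-treated prions from late-stage rodent brain elute near albumin on detergent-free Superdex 200 despite being large. Human prions on Superose need their own check, especially as findings vary between labs.

1. Sediment each load and peak through velocity gradients with 15–665 kDa standards, because this bounds size independently of the resin.
2. If recording light scattering, inject matched detergent alone, because micelles can overwhelm the protein signal.
3. Since retention could mimic a size difference, report only subtype differences that sedimentation supports.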